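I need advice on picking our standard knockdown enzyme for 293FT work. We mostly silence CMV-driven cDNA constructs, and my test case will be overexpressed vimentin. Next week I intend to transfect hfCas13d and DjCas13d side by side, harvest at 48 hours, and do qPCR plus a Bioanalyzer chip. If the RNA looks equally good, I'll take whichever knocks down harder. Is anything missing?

You're missing a readout that separates them, so add untargeted mCherry. With a target as abundant as yours, DjCas13d yields healthy-looking rRNA while perturbing hundreds of genes. Your tiebreak could easily hand you the more damaging enzyme.

1. Keep plasmid amounts equal for the main comparison. DjCas13d does more harm under these conditions despite accumulating less protein. For a protein-matched look at knockdown, try an extra arm with 3.5-fold less hfCas13d plasmid plus filler DNA, and blot to check the match. We don't yet know if the collateral ranking carries over to that arm.
2. Use enzyme constructs carrying 2A-linked mCherry. Cotransfect each with the vimentin construct and either its vimentin guide or a non-targeting guide.
3. At your planned harvest, do the qPCR and measure fluorescence. Subtract each targeting value from that enzyme's non-targeting value, then divide by the non-targeting value. Expect the bigger loss from DjCas13d, and don't disqualify hfCas13d merely for showing some.
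4. Before declaring either clean, submit three targeting and three control samples per enzyme for RNA-seq at about 25 million reads apiece. The changed genes will reflect both cleavage and the cell's response, without distinguishing them.

Should you run the chip anyway, don't reject hfCas13d over rRNA fragments alone. It can produce them while being the cleaner enzyme, although only one guide is known to do this.

Why does the chip get this wrong? It reports on ribosomal RNA, and for these two enzymes the condition of rRNA doesn't track the condition of the transcriptome. The cause of the hfCas13d fragments is still conjecture. The enzyme might retain a preference for 28S rRNA from its parent CasRx, or there might simply be more of it in the cell.

As long as both meet your knockdown needs, choose the one that preserves more mCherry, and make it your standard when RNA-seq agrees.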